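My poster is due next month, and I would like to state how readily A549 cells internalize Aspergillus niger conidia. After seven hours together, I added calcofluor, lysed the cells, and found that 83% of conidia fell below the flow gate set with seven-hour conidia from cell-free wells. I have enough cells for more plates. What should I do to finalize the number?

Score each conidium's position in confocal z-stacks with the host membrane labeled. Conidia can stain weakly while outside epithelial cells, so even your time-matched gate may exaggerate uptake severalfold.

Prelabel the conidia, fix the cocultures at seven hours, and add fluorescent wheat germ agglutinin (5 µg/mL for 30 minutes). Image the cells from top to bottom, counting only conidia fully enclosed in side views as internal. Put 100 × internal / (internal + surface-bound) on the poster. The error's size is uncertain for your cells and species, and these images will reveal it.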